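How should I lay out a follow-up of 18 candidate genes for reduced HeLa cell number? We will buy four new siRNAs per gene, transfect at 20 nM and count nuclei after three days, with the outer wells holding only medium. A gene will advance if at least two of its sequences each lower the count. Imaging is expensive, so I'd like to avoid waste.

Evaporation at the edges is the usual layout worry, but none of your samples will sit there.

Several reagents per target and a costly readout do suggest combining wells. That can pay when the readings are destined for a single average, probably because a mixture weakens each reagent's side effects while preserving their common action. For ranking genes, four pooled siRNAs can thus match four singles, although reports conflict and you should check locally before ranking that way.

Your advancement rule, however, counts sequences. One mixed well couldn't tell you whether one siRNA or three had lowered the count.

Use the ordinary validation layout, with one siRNA per well at 20 nM. That makes 72 wells plus controls. Run it twice independently, compare each sequence with non-targeting controls, and apply your rule.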